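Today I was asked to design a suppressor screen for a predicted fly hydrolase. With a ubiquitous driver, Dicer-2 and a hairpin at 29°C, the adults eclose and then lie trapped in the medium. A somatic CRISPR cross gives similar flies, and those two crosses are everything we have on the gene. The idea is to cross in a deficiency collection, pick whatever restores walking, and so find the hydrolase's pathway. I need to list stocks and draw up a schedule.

My first scheduled job must be germline nulls. Sick flies look alike whatever harmed them, so both reagents could be misleading us, and I might spend months mapping suppressors of a side effect. I will sequence two independent frameshifting deletions and score trans-heterozygotes at 29°C, inverting vials before eclosion to count immobile adults. If they collapse too, the screen has a foundation. If they walk, I will run each reagent in null and wild-type backgrounds. Protection would suggest compensation, while collapse without a functional target means I should not screen with that reagent.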